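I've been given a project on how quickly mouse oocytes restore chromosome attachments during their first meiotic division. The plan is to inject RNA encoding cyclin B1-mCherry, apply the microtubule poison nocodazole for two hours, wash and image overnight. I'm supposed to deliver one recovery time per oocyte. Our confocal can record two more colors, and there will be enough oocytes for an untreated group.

Most people would take the downturn in cyclin fluorescence as the recovery time. But that only dates the activity of APC/C, the enzyme that sends cyclin for destruction. In W303 budding yeast washed after three hours of nocodazole in raffinose/galactose, over half the cells that fully degrade cyclin B start while the checkpoint protein Mad2 is still in foci, the usual evidence of unattached chromosomes. I can't assign that proportion to oocytes, but similar behavior would have me recording recoveries I haven't demonstrated.

So I'll image fluorescent Mad2 too, from before treatment through division, in both groups. I'll find the sustained downturn in each smoothed, background-subtracted cyclin trace, keeping arrested and partial degraders apart. Then I'll score Mad2 spots at that frame, with stack depth and baseline set for oocytes, and vary the cutoff and frame. Positive controls from the untreated group, or unstable calls, will mean recalibrating or labeling the kinetochores, where chromosomes attach.

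If foci form in the drug and clear before the downturn, I'll use cyclin timing. If they commonly persist only in treated oocytes, I'll classify each one and follow its chromosomes in the third color.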